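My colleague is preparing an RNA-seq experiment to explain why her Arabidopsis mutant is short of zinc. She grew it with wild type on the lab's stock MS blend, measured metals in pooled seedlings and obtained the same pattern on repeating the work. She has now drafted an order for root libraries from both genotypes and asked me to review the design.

Remake the medium from single salts, with citrate added separately at 0, 50 and 100 µM and pH matched. Then remeasure both genotypes at the same age before ordering libraries.

Purchased blends can include citrate (one has 50 µM) despite its absence from standard MS. It can cut iron content and cause genotype-specific zinc changes, which repeats on the same blend would simply reproduce. Evidence is sparse, so her mutant needs its own check. If its zinc ratio to wild type shifts with citrate, she should sequence both genotypes with and without it.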